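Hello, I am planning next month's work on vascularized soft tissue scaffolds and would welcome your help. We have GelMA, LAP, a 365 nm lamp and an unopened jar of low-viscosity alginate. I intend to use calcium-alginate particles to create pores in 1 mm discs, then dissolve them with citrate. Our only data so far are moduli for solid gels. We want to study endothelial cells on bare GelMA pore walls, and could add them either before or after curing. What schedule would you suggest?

Set aside the first two weeks or so for making shorter alginate. What is in your jar may be near 170 kDa despite its label. Citrate will liquefy it, yet some can remain in the discs two days later, probably because long chains pass poorly through cured GelMA. Bringing it down to about 16 kDa makes a two-day removal realistic.

Begin with three days of stirring at 80 °C, using 20 mg/mL sodium alginate in water in a covered vessel. Dialyze against water, choosing 3.5 kDa tubing because the shortened chains could escape from 12–14 kDa tubing. Then lyophilize, booking 8–10 days if you prepare 20 g.

On casting day, dissolve the product at 20 mg/mL and set it in 13 mg/mL calcium chloride. Give it 30 seconds in a blender and five minutes of gentle centrifugation, and keep the pellet. Fold this into 10% w/v GelMA with LAP, at 16 g of wet particles for each gram of dry GelMA. Fill 1 mm molds, hold them at 5 °C for 15 minutes and illuminate for ten minutes with your lamp at 10 mW/cm².

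Spend the next 48 hours leaching at 37 °C in 55 mM sodium citrate made up in PBS, whose phosphate also captures calcium. Rinse out the citrate and only then seed. Embedding the cells would restrict you to 20 minutes and leave alginate behind, since 40 minutes or stronger citrate harms endothelial cells.

Please fit in a pilot before committing cells, as outcomes differ among labs and the support is only qualitative imaging. Use fluorescein-labeled alginate, with undegraded material as the control, and photograph the disc centers before and after leaching. Should fluorescence linger, extend the leach and have the chains sized by gel permeation chromatography if you can. Assess pore connections separately, and expect a more than tenfold loss of stiffness whether or not removal is complete.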